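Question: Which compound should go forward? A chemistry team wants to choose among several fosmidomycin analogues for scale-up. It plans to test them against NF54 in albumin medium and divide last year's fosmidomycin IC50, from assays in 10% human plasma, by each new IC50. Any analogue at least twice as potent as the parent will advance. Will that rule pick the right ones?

A fosmidomycin IC50 arises from a balance between blocked isoprenoid synthesis and lipid the parasite salvages. The removable lipids in 10% plasma alone are worth about threefold, which exceeds your cutoff. A ratio taken across media could therefore promote an analogue that is no better than its parent.

Retest fosmidomycin beside every analogue, with one lipid source, lot and concentration and the same red cells. Calculate improvement only from those matched values. Albumin medium can serve, although kinase-dependent protection persists in it, as it does after plasma delipidation.

The plasma effect is established for fosmidomycin itself, so measure it for shortlisted analogues. Run three paired 72-hour assays in a single donor's whole and delipidated plasma at 10%, with untreated controls for each. Prepare the latter by solvent extraction of 20 mL and overnight dialysis against 5 L of 0.9% saline, and add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to its medium.

Tabulate each medium separately, and advance compounds that beat the parent twofold under identical conditions.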